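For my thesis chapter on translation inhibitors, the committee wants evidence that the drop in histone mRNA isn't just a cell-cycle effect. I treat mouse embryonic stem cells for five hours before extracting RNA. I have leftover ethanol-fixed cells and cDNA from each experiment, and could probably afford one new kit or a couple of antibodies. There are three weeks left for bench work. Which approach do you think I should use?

I'd buy an EdU flow kit, because histone mRNA tracks DNA synthesis, which can fall without changing the S-phase fraction.

First, stain your fixed cells with propidium iodide (50 µg/ml, plus RNase A) for matched profiles. Use the cDNA to compare replication-dependent histones with replication-independent H3f3b. Check that it was random-primed, since the former mostly lack poly(A) tails.

Then run three fresh experiments, collecting RNA and EdU samples (10 µM, 15 minutes) at one, three and five hours, with hydroxyurea as a positive control.

If mRNA falls while EdU fraction and intensity hold, you have your evidence. If EdU falls first or alongside it, the drop may be secondary. Expect a question about cycloheximide, which classically stabilises histone mRNA despite stopping replication.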